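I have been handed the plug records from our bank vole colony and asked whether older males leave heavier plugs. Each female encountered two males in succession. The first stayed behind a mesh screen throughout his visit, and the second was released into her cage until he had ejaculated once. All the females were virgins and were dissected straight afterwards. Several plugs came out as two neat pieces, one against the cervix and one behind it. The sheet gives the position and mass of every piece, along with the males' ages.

A clean break in a plug need not mark a boundary between ejaculates. That matters when two males have inseminated the same female, because in bank voles the cervical piece can hold material from both, while the rear piece holds only part of the second male's plug. With mixing suspected, I would have to enter the individual masses as missing and measure each male in a single mating.

Could two males have contributed here? The first never left the far side of the mesh, and the females had not mated before. These already are single matings. Wherever a plug broke, both pieces came from the male who was let into the cage.

I can therefore weigh and assign as usual. For each broken plug, I will add the cervical and rear masses and credit the total to the male who mated. Intact plugs go in at their recorded mass. There is no reason to exclude the broken ones or to arrange isotope labelling. Then I will regress plug mass on the age of the mating male.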